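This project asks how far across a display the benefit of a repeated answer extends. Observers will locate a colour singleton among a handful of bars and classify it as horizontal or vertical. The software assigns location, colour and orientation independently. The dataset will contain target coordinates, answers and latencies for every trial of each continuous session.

Each latency can reflect several earlier answers, and older ones may transfer across locations even when the newest does not. Evidence for this is sparse, so one regression spanning eight lags will test different-location benefits at lag one and across lags 2–8. Strict specificity requires both to exclude a meaningful benefit.

We will then predict latency from summed past answer matches (+0.5) and mismatches (−0.5), discounted geometrically with age and weighted by target distance. Uniform weighting, same-location-only weighting and exp(−distance/σ) will be fitted per observer, alongside colour and location history, and ranked by AIC.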